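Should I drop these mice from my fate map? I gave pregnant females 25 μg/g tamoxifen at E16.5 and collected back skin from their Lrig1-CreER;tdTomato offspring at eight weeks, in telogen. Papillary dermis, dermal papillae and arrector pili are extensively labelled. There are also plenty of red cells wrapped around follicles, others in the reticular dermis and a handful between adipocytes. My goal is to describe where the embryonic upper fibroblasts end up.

Keep them, because that distribution is expected when Lrig1-CreER recombines efficiently. Label concentrated in arrector pili and dermal papilla is typical of sparse induction. With efficient induction, the territory includes abundant sheath cells, reticular fibroblasts and occasional Sca1+ cells in the fat, so reticular dermis cannot serve as your negative control. Test for leakiness in mice of the same genotype that never received tamoxifen.

Stain for PDGFRα and report, for every compartment in every mouse, the number of red PDGFRα+ cells divided by the total number of PDGFRα+ cells. Tally the sheath apart from interfollicular fibroblasts, and mature adipocytes apart from the stromal cells beside them. Identify the deep cells with Sca1, since Dlk1 protein is gone by this age and CD26 now marks most reticular fibroblasts.

Be cautious about saying that upper cells moved down. Recombination in weakly expressing cells and later mixing are both possible. The expected pattern also rests on limited evidence, so rely on your own reticular counts. If you need to distinguish the lineages, add an E16.5 Dlk1-CreER trace.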